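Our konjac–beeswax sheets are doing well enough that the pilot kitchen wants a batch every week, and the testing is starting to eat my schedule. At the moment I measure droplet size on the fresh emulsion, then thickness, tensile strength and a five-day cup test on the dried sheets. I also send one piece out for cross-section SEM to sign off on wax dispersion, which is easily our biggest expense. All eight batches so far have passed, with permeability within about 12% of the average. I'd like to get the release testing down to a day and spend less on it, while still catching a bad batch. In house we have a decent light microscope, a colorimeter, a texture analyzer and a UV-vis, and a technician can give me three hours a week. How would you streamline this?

Drop routine SEM and move the five-day cup test to monthly. Eight passing batches support that, and SEM samples too little area to be a good release test. It also mainly shows relief, so it can miss wax layering.

Your technician's three hours should cover the following:

- Check droplet size before casting, and record emulsion temperature, holding time and drying conditions.
- Inspect sheets over a light box for pinholes and wax patches.
- Measure thickness and absorbance at 600 nm at five positions on three sheets. A shift in absorbance per millimeter flags changed dispersion.
- Pull five tensile strips after consistent conditioning.
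- Run three overnight cups beside a retained good sheet, weighing after a few hours of settling and twice the next day.

Check your existing cup records first to see whether day one predicts the final result. If the weight change is too small, use wider cups. Set provisional limits at the mean plus or minus three standard deviations, within the kitchen's requirements.

Run both cup tests for the next three or four batches, and include a deliberately bad one, perhaps underhomogenized, to prove the shorter scheme catches it.

After that, hold any batch outside the limits for the full test, saving SEM for unexplained failures. If you suspect wax separation, first cast a lab-only sheet with Sudan III in the wax (not food safe) and check cross-sections under your light microscope for dyed bands at either face. Keep a sealed sheet from every batch, and repeat the full cup test whenever an ingredient lot changes.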